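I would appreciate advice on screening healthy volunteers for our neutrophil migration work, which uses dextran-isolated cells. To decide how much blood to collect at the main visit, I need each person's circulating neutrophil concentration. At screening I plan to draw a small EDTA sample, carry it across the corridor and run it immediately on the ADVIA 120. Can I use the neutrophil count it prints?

Yes, you can. The ADVIA 120 undercounts neutrophils once they have been isolated with dextran or Histopaque, because their peroxidase signal falls and some are read as monocytes. Your screening sample is fresh blood from a healthy person, measured with no processing, so its cells have experienced neither isolation nor a change of medium. The later dextran step cannot affect this reading. Invert the tube gently, run the standard differential with your normal quality checks, and plan the collection volume from the absolute neutrophil count as printed.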